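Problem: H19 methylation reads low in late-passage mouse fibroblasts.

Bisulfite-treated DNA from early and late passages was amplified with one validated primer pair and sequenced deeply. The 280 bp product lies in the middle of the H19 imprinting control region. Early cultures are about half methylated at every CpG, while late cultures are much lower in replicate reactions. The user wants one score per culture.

Amplicon data arise from a single stretch of DNA, so the primers decide which CpGs are measured. In genome-wide data, sites are usually selected afterwards by catalogue coordinates, which can split or truncate an imprinted region and leave informative CpGs in gaps or flanks. Here the whole product lies inside the control region, so no measured site is excluded.

Score as usual. Calculate 100 × methylated reads / total reads at each CpG, then average the sites adequately covered in every culture. Report the drop as methylation loss across the assayed stretch.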